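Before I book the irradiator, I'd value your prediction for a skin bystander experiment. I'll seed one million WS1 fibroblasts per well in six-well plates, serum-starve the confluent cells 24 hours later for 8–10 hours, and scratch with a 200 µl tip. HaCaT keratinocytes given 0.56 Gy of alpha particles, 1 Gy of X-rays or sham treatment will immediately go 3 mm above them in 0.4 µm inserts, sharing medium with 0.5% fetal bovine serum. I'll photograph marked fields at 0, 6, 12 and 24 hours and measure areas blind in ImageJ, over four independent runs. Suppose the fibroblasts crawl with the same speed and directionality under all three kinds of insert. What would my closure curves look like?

Let's start with what ImageJ measures, which is the area free of cells. That shrinks when fibroblasts crawl in, spread or add daughters, and it grows if they retract or detach. We've fixed crawling as equal, so we need to ask whether anything else could separate the curves.

Division is the obvious candidate, because irradiated keratinocytes might release something that slows it. But our fibroblasts are confluent, serum-starved and then kept in 0.5% serum. Eight to ten hours won't arrest every cell, and keratinocyte factors may stimulate some, but quiescent cells generally need most of a day to reach mitosis. We should see little division by 6 or 12 hours, and only a modest amount by 24.

Let's put rough numbers on that. Two edges moving at 10 µm per hour cover 480 µm in a day. If 10% of the cells entering the gap divide, and irradiation halves that, we change their number by about 5%. The area effect is probably smaller, since daughters initially share their parent's footprint and neighbours spread into available space. That amounts to a few percentage points at most, comparable to ordinary scratch variation. A convincing false delay would need vigorous proliferation in the sham wells, which these conditions discourage.

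Could bystander damage instead remove cells or make them shrink? We would need appreciable loss or retraction within a day. The fibroblasts aren't irradiated themselves, and signals from these modest doses are unlikely to do that. The 0.4 µm membrane also keeps keratinocytes out of the gap.

We should therefore see three essentially overlapping curves, normalized to each field's starting area. For a gap of roughly 600–800 µm, we might get 10–20% closure at 6 hours, 25–40% at 12 and 50–80% at 24, though the absolute pace is uncertain. A clear, reproducible lag under irradiated inserts, especially by 12 hours, would point to a real change in migration.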